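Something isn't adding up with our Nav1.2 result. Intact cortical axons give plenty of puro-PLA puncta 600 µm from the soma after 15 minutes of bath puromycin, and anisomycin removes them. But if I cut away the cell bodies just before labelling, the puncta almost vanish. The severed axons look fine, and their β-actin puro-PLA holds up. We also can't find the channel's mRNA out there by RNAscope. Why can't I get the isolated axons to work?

Your isolated axons probably are working, and are telling you that most of this Nav1.2 is made in the soma. Preserved β-actin signal shows that they still translate, and the missing mRNA points the same way. Bath puromycin labels the whole neuron, and bath anisomycin blocks it all, so neither locates synthesis. Covering 600 µm in 15 minutes needs only about 0.7 µm/s, within fast transport speeds. That leaves little time for a membrane protein's export, and the route is uncertain, but even a small fraction of the soma's output could matter.

The quickest test is to use intact neurons in compartmented chambers and give puromycin to one side only, keeping the other side fuller. Distal puncta above the anisomycin background after soma-only labelling, but not axon-only labelling, would strongly support delivery. Without chambers, compare 3, 5, 10 and 15 minute pulses. Delivered puncta should spread outwards, whereas local ones should appear distally from the start.

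If axon-only labelling does work and the cell bodies stay dark, consider a scarce transcript whose translation is sensitive to injury, and check that your RNAscope probe lights up somata and that β-actin mRNA is detectable in axons. Also confirm the Nav1.2 antibody by knockdown, since puromycin releases truncated chains and an N-terminal epitope is the best choice.

I would stop optimising the cut and keep it as evidence that the signal depends on the soma.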